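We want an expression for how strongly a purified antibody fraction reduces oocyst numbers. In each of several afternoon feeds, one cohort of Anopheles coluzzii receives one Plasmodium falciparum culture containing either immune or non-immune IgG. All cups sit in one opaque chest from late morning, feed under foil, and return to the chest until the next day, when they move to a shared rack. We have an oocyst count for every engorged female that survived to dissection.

Write the expected count in a cup as m = B × L × T. Here B is the baseline for that cohort and culture, L is the effect of lighting around the meal, and T is the fraction of oocysts remaining under treatment, equal to 1 for controls.

Within a feed, B cancels, leaving m(treated)/m(control) = T × L(treated)/L(control).

The lighting ratio matters when groups are housed differently. Darkness from a few hours before feeding until the next morning tends to raise infection, even at the same feeding hour and with similar meals. Dark controls and lit treated cups would push the ratio below 1 and mimic blocking.

Here every cup shared the chest, the foil and the rack. The lighting ratio is therefore 1, and the ordinary estimate holds: efficacy = 100 × (1 − treated/control).

Estimate T by negative binomial regression, with IgG type fixed and feed and cup random. Because prevalence saturates as counts rise, analyse it separately with a binomial model, and report the control values for both. No lighting correction is needed.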